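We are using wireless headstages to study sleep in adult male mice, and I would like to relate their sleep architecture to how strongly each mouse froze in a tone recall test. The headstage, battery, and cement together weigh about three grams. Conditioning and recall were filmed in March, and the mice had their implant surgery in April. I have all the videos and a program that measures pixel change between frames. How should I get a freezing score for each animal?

Calibrate the pixel-change threshold against blinded hand scoring of representative clips, then check it on clips you held back. Fix that threshold and a minimum bout length, such as one second, and calculate the percentage of baseline and tone time spent freezing.

A headstage spoils this approach when mice support it against the floor or wall, making rest indistinguishable from freezing. Your videos were made before surgery, so the device could not have affected posture in them. Ordinary scoring applies, and you can proceed to the sleep comparison.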